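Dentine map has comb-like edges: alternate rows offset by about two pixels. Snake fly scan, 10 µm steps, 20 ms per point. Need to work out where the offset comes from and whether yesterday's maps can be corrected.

Most likely I have a constant lag between stage position and detector frames, which changes sign when the scan reverses. The speed is 0.5 mm/s, so a two-pixel mismatch means each row is displaced by about 10 µm, or 20 ms. That is one frame, so I should check for a trigger or indexing error of one point. The other main candidate is about 20 µm of backlash. Either way, yesterday's maps should be correctable.

I'll start with the saved encoder positions, if there are any, and the frame count per row. If plotting against measured positions removes the comb, I can simply regrid. If it doesn't, both causes remain possible, because a motor encoder won't see backlash downstream of it.

The quickest test is to snake across a sharp edge with 10 µm pixels at 20 and 80 ms, then with 5 µm pixels at 20 ms. A fixed delay gives an offset in micrometres proportional to speed. Backlash stays near 20 µm throughout, while an indexing error stays at two pixels. The respective fixes are to compensate the trigger delay, add enough overscan to take up the slack and apply a directional correction, or correct the pairing of frames and positions.

For yesterday's data, I'll cross-correlate each row of the transmission or total scattering map with the mean of its two neighbours, take the median offset for each direction, and move odd and even rows halfway towards each other. The same shift then goes on every channel, with the raw files untouched. Whole-pixel shifts only need reindexing. For fractional ones, I'll interpolate intensities before refitting, because orientation angles wrap around. I'll also compare left and right edges, since unequal offsets suggest acceleration during acquisition and need a position-dependent correction.

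If the offset proves erratic, I can keep rows from one direction, at 20 µm row spacing, and run future scans in one direction at the cost of the flyback time.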